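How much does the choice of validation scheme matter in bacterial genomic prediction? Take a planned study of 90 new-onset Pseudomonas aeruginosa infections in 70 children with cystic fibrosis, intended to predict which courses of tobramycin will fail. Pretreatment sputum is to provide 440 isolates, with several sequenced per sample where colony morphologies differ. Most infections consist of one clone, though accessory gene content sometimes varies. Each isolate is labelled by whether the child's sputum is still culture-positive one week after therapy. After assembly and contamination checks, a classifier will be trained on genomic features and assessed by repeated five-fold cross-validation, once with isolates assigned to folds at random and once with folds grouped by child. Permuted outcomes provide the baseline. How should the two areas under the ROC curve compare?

The 440 isolates represent only 90 outcomes in 70 children. With about five isolates per infection, usually from one clone, random folds will nearly always place a close relative of each test isolate in the training set, carrying the same label. A classifier can then succeed by recognising the infection, and modest accessory gene variation will scarcely obscure that fingerprint. Grouping by child removes this shortcut.

Mixed infections could cause cleared isolates to be labelled as failures. To change the comparison, however, this would have to disrupt the agreement of labels among relatives. Most infections are clonal, and all isolates from an infection share its label regardless. Such mislabelling may slightly weaken real biological prediction, but leaves memorisation intact.

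Random folds should therefore give a substantially higher area under the curve, plausibly 0.85 or more as a rough estimate. The grouped value should be lower and more variable, possibly near 0.5, and is the relevant estimate for a new child. Outcomes should be permuted in blocks that preserve infection and child structure, which should leave the random-fold baseline high and the grouped baseline near 0.5. Shuffling individual isolates would bring both baselines to about 0.5 and conceal the leakage.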